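Does a sugar chain lack terminal galactose just because galactosidase leaves it intact? In zebrafish eggs, one galactose can cap another and resist the bovine testis enzyme, even while ordinary standards digest well. A test proven on the usual form of a target can be blind to an unusual one.

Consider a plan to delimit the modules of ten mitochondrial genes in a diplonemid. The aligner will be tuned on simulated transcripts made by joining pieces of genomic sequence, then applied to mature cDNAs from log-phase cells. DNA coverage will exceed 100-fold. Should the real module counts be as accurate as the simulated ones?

The validation omits any form produced by processing, so it cannot expose failures to recognise such forms. Simulated transcripts are the ordinary standards here, and modified RNA is the resistant cap. Wherever modification is dense, expect shortened matches and leftover sequence, which will inflate the count if read as mini-modules.

Diplonemids are known to carry clusters of A-to-I and C-to-U edits, often at module ends. Before counting a leftover, continue both adjacent matches into their genomic flanks without gaps, allowing A in DNA to appear as G in cDNA, and C as T. Assign convincing extensions to the existing modules. Distrust very short ones, since with equal base frequencies a two-letter comparison of length L fits by chance with probability 0.5^L.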